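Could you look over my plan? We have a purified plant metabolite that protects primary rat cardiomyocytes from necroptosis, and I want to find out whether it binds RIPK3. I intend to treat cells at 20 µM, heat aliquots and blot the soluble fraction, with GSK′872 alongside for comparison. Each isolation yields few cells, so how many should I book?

Hold off on the isolations and obtain recombinant rat RIPK3 kinase domain. In mouse and human cells, GSK′872 leaves the RIPK3 melting curve overlapping with vehicle, although it binds and inhibits the purified protein. That evidence covers few cell types and does not establish what happens in rat, but I would plan for your control to show nothing.

Melt 6–12 µg protein in 25 µl with SYPRO Orange, ramping from 25 to 80 °C at 1 °C per minute. Compare vehicle, 30 µM GSK′872 and threefold metabolite dilutions from 30 µM. Trim traces after their peaks and fit Boltzmann sigmoids for melting temperatures.

Next, measure ADP production, starting with 10 nM RIPK3 and 10 µM ATP for four hours. Include 1 µM GSK′872 for full inhibition. Trust a negative only if the reference works in both assays on your rat protein.

If you later have spare cells, compare GSK′872 with vehicle in them. Until some ligand reproducibly shifts RIPK3 there, an unchanged cellular curve cannot exclude binding.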